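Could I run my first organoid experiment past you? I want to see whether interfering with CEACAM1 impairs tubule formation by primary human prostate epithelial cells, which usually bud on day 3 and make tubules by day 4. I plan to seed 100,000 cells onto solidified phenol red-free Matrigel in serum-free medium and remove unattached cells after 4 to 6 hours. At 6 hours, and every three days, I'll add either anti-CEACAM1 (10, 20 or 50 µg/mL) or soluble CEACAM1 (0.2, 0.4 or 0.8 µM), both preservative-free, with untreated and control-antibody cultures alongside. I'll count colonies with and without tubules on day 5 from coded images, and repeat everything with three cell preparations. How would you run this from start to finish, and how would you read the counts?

Let's check what this assay needs from our cells. They must attach, form tubules on Matrigel and be reachable by the blockers. These cells already make tubules, and seeding on top leaves them accessible to proteins added well before budding.

Could day 5 mistake delay for inhibition? Tubules normally appear by day 4, so a lag would have to exceed roughly a day to hide them. That would itself be impaired formation, which is our question. We would only need a later count to claim a lasting block. Toxicity could also reduce tubules, but preservative-free reagents make that less likely, and colony number and size should expose it.

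So we can run it as planned. We spread cold Matrigel evenly, set it at 37°C, seed 100,000 cells and gently remove unattached cells at a consistent time within the 4 to 6 hours. We dose at 6 hours, matching the control antibody's isotype and top concentration and equalising buffer, then renew medium and reagents on day 3. We define a tubule beforehand, image preset fields on day 5 and record total colonies and the fraction with tubules. Within each preparation, we compare antibody with control antibody, and soluble CEACAM1 with untreated cultures. A dose-related fall in that fraction with steady totals means impaired tubule formation, especially if both reagents agree. Fewer or much smaller colonies suggest an additional effect on attachment, growth or survival, while unchanged counts mean no detectable impairment at these doses.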